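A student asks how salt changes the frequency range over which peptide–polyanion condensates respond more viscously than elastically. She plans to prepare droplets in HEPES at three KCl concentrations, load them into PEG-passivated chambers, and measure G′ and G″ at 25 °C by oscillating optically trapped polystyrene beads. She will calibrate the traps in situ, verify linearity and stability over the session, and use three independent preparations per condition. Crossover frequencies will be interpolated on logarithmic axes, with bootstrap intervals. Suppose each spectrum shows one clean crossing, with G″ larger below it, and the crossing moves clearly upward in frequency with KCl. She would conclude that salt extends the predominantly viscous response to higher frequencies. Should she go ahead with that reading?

For this reading to mislead us, something other than the condensate's mechanics would have to move the crossing as KCl rises. The trap is our first candidate, because salt changes the droplet's composition and refractive index, and therefore the trap stiffness. A trap acts as a spring, so subtracting it incorrectly would distort G′ and shift the crossing. However, she calibrates in situ, which measures stiffness in the material actually being probed.

Next we can consider the bead's surroundings. Nearby glass adds drag, and salt might alter how the condensate grips polystyrene. To a first approximation, though, these effects scale both moduli together, leaving the frequency at which they are equal unchanged. The droplet surface could add a restoring force, but if that dominated slow motion we would expect an elastic response at low frequency, perhaps with a second crossing. One clean crossing with G″ larger below it gives us little reason to suspect this.

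Ageing, evaporation and excessive drive could also move the spectra, but her stability and linearity checks address them. Laser heating should be modest at ordinary trapping powers and similar across salt concentrations, so it is unlikely to create a clear trend.

Finally, we can ask whether the claim outruns the measurement. Salt may shorten the lifetime of ionic contacts, dilute the dense phase, or both, and these spectra would not separate those explanations. But she claims no mechanism. She says only that G″ exceeds G′ up to a higher frequency, which follows directly from crossings observed within her measurement window. The direction also makes physical sense, since weaker electrostatic contacts should relax faster.

I am quite confident that the remaining risk is small. She should go ahead as planned and conclude that, over the KCl range tested, salt extends the predominantly viscous response to higher frequencies.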